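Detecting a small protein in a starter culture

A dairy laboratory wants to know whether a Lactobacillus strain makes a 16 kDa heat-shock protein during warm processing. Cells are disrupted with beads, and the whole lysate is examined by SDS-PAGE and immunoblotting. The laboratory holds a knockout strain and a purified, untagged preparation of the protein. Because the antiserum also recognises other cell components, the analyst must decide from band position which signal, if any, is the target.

Judge position against purified protein that has been blended into knockout lysate, and include this preparation in the initial experiment. A protein's mobility depends partly on what is loaded with it. Lysate can make a small protein run high, so an analyst relying on a clean standard may dismiss the true band.

Give both strains the same growth and heat treatment, and load equivalent amounts of cells. Blend in the standard before sample buffer, at an amount that gives a signal comparable to the test band. Place the clean standard, the blend, the test lysate and the knockout lysate in consecutive lanes. The target is the band that travels with the blend's added protein and does not appear in the knockout alone.

Such slowing is documented only narrowly, for the subunit CfaB in E. coli lysate, and the component responsible is unknown. No fixed correction should therefore be borrowed for Lactobacillus. The gap between the clean standard and the blend reveals any local shift, and replicate gels define the acceptable variation. As a further check, combine a constant amount of standard with progressively less knockout lysate. A shift caused by lysate should diminish.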